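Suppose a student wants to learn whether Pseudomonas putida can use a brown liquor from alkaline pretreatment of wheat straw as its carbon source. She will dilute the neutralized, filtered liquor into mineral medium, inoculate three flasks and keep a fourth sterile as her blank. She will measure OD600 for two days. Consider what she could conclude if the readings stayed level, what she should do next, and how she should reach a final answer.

**Question 1. Would level readings show that the bacterium cannot grow on the liquor?**

They would not show it by themselves. In a thin culture, OD600 is approximately the light scattered by cells plus the light absorbed by dissolved material. A loss of color can cancel a gain in cells, while true failure to grow gives the same level trace. Clostridium thermocellum can lighten poplar hydrolysate medium so much that it reads below the sterile blank. That knowledge comes from negative readings and fading noted by eye, rather than from measuring the color. With a different organism and liquor, she should take neither fading nor a matching blank for granted.

**Question 2. How does she find out whether her blank is valid?**

She centrifuges samples from the cultures and the sterile flask, then promptly reads the supernatants at 600 nm against water. Equal readings mean that the blank is valid and the level trace indicates no detectable growth. A lighter culture supernatant means that the blank removes too much. A clearly negative trace shows a mismatch without this comparison. A strong rise would indicate growth with the ordinary blank.

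**Question 3. How should she reach an answer when the supernatant is lighter or the trace is negative?**

She should first try a correction that follows from basic photometry but is untested for such cultures. At time zero and each later point, she reads a whole sample at 600 nm against water. She spins it until clear and promptly reads the supernatant against water at the same path length. She then calculates:

Corrected OD = whole-sample OD − supernatant OD

She treats the sterile flask identically and plots all four series over time. Any precipitate that pellets is counted as cells, so an apparent or borderline rise calls for cell counts or pellet protein. She should report growth on the liquor when the corrected OD rises and that second measure rises with it.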